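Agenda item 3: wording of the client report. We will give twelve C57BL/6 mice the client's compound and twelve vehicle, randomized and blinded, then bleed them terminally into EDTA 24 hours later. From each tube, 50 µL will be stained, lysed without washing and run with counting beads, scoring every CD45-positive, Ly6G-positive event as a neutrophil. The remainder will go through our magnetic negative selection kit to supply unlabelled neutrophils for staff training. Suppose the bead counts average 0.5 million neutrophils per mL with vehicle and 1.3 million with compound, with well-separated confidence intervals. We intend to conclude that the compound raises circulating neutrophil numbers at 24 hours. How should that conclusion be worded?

The neutrophils being counted begin in the circulation of a mouse 24 hours after dosing. Handling, anaesthesia, time of day and bleeding site can each shift their numbers, but randomization and blinding leave no evident reason for these to favour the compound group. In the EDTA tube, small clots or a long wait could remove cells. To create this result, however, such losses would have to remove about 60% of the neutrophils selectively from vehicle samples, and nothing described treats those tubes differently.

The blood is then divided. The 50 µL aliquot is stained, lysed and acquired without a wash, so no supernatant is discarded and no pellet has to be recovered. The beads correct for the fraction acquired and give an absolute concentration, which a fall in lymphocytes cannot inflate. Magnetic selection could lose immature or activated neutrophils unequally between groups, but it acts only on the remainder, which contributes nothing to the reported numbers.

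At the cytometer, CD45 and Ly6G are an appropriate definition for C57BL/6 blood. Ly6G staining avoids the inclusion of Ly6C-positive monocytes that comes with Gr-1. Young neutrophils can stain less brightly, but every positive event is scored, and missing a few newly released cells would tend to understate the increase.

The ratio is 1.3 divided by 0.5, or 2.6, and the difference is 0.8 million per mL. Marrow release, demargination, longer survival or reduced tissue entry could each produce it. All are real increases in circulating neutrophils, and the intended claim does not depend on distinguishing them.

The conclusion can be stated with confidence: "The compound increased circulating neutrophil counts in C57BL/6 mice 24 hours after dosing, from a mean of 0.5 million per mL with vehicle to 1.3 million per mL (2.6-fold; twelve mice per group), measured as CD45-positive, Ly6G-positive cells by bead-based flow cytometry of whole blood."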